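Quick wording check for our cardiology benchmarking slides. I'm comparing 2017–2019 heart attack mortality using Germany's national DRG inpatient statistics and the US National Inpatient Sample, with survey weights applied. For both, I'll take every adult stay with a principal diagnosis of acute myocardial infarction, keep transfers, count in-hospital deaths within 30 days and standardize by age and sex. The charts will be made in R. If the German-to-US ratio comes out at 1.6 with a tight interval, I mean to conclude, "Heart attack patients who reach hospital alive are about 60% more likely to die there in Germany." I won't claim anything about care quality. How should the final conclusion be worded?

Our sentence is about patients who reach hospital alive, while both databases count inpatient stays, so we should check what it takes to become a record. In the US, someone who arrives with an infarct and dies in the emergency department before admission generally never enters the National Inpatient Sample. In Germany, a comparable patient is much more likely to be booked as an inpatient, even if death follows within hours. Those earliest deaths are a substantial part of heart attack mortality, so this could raise the ratio without any difference in survival after arrival.

Keeping transfers sounds neutral, but a transferred patient can contribute two stays and at most one death. That dilutes both rates, by amounts that depend on transfer and billing practices. We can't assume it cancels the emergency department gap, and it prevents us from reading either rate as a risk per person.

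The 30-day limit also looks like equal follow-up, but observation ends at discharge. German stays are typically longer, so a death on day six is more likely to be counted there. That wouldn't falsify a statement strictly about dying in hospital, though it does stop us from calling this 30-day mortality.

The survey weights appropriately make the US sample national, and standardization handles age and sex. The years avoid the pandemic, and using the principal diagnosis limits incidental infarcts. None of these restores people who were never admitted, and a tight interval only tells us that random error is small. Declining to discuss quality doesn't repair the population named in our sentence.

We should write: "In 2017–2019, age- and sex-standardized in-hospital mortality within 30 days was about 60% higher per recorded heart attack admission in Germany than in the US. US data omit emergency department deaths before admission, and transfer and discharge practices differ, so this does not compare risk among all patients reaching hospital alive." We can be confident the populations differ, but not how much of the gap that explains.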